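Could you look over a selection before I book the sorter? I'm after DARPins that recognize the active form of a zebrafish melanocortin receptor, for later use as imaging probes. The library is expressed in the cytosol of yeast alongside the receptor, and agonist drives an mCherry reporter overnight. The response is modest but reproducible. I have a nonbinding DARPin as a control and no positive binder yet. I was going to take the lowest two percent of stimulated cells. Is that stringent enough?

Collect the brightest cells too, in their own tube. That matters more than the percentage. Your overnight signal reflects how much receptor reaches the surface multiplied by how well each copy signals. A binder may obstruct G protein yet stabilize a poorly exported receptor enough to give a net gain. With nanobodies, that gain can run from twofold to beyond tenfold with no basal rise, while other pairs inhibit. The evidence is slim and may not extend to DARPins, so let your cells settle it.

Titrate agonist on the control strain, then sort both tails under maximal stimulation. Re-sort the bright pool without agonist and retain cells at control baseline. Retransform clones from both pools and calculate background-subtracted ratios to control, with and without agonist. Keep reproducible inhibitors, plus enhancers reaching about twofold with unchanged baseline. Use an extracellular tag to see whether surface receptor rises along with signal. Finally, require no effect on an unrelated receptor and a shift in agonist affinity. Confirmed clones can then set your next gate.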